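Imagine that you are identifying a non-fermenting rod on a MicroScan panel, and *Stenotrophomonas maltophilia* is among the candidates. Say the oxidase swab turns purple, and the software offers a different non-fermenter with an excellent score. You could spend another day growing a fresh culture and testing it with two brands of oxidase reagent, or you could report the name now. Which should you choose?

That name comes from a code combining the wells with the oxidase result you typed. A positive entry alone can disguise *S. maltophilia* as another species, excellent score included. And some isolates grown on sheep blood agar read positive with OxiSticks, then negative with Bactident.

So look up the code both ways. If the entry decides the name, spend the day. Test that one fresh culture with your original brand and a second, side by side. If both are negative, use the oxidase-negative biotype. With any other outcome, confirm the identity by a different method.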